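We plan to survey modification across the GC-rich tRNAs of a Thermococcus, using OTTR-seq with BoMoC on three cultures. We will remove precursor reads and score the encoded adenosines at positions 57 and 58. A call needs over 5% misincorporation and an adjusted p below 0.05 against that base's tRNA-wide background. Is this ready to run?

Turning mismatches into discoveries raises the question of how often ordinary material would qualify. In single-nucleus genotyping, for example, normal cells can be called mutant, possibly through amplification and barcode errors. Such inflation needs a background that often crosses the acceptance line. In archaeal OTTR-seq that happens at G and C, where apparently unmodified sites frequently exceed 5% and test significant, so those bases need a 10% cutoff.

Every position that you are scoring, however, is an A in the reference. Background there is lower, and 5% with your significance test is already the recommended rule. The GC-rich remainder contributes no calls to your list. Go ahead with your 5% cutoff, and report sites meeting both criteria as high-confidence after the usual check that a weak signal is not just the shadow of a strongly modified neighbor.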